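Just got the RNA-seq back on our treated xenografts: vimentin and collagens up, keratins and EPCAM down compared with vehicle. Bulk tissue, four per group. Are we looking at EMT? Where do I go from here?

Possibly, but my first bet is a higher proportion of mouse stroma in the treated tumors. If treatment kills epithelial tumor cells and leaves fibroblasts and scar, bulk RNA gives exactly this pattern, and conserved mouse reads can be counted as human.

You can check with the data you have. Separate the reads by species using Xenome, XenofilteR or a combined human and mouse reference, and compare the mouse fraction in each tumor. Then renormalize and rerun differential expression on the human counts alone. If the extra vimentin and collagen are mouse, and human keratins and EPCAM level out, the change is in tissue composition.

If human VIM still rises and EPCAM falls, EMT becomes credible. Look for loss of CDH1 and ESRP1 with gains in ZEB1, SNAI2 or CDH2. Plot each tumor, since one outlier can drive a group of four, and don't lean on the Hallmark EMT score, which also picks up fibroblasts.

Either way, stain sections with H&E, picrosirius red, and human-specific vimentin alongside E-cadherin and a human nuclear marker. This shows which cells changed, even if human reads prove too sparse to analyze. If the tumor cells really are more mesenchymal, a treatment time course and washout in culture will help distinguish induced EMT from selection of existing cells.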